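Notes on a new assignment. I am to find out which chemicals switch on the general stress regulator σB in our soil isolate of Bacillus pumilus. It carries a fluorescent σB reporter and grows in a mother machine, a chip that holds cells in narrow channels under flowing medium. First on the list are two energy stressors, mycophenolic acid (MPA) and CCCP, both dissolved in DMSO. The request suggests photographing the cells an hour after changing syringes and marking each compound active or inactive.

Before fixing any photograph time, I need one long pilot. In Bacillus subtilis lacking the light sensor YtvA, on this kind of chip, 40 µM CCCP gives a passing pulse that is half-maximal within 30 minutes. In those cells, 60 µg/ml MPA takes about three hours to get halfway and then stays high. My isolate could differ, but if it behaves similarly, I would mark a working inducer inactive.

I will time the tubing with dye and count from drug arrival. Once growth is exponential, I will run both drugs beside matched DMSO, imaging every 10 minutes for at least 10 hours, and longer if a curve is still rising. Dying and crowded lineages get dropped.

I also want elongation rates and an always-on reporter, because slower growth lets fluorescent protein pile up. If growth slows or that reporter brightens, I will correct for the reduced dilution.

Each compound then gets its own scoring time. I will read early pulses at their peaks and slow rises where they level off.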